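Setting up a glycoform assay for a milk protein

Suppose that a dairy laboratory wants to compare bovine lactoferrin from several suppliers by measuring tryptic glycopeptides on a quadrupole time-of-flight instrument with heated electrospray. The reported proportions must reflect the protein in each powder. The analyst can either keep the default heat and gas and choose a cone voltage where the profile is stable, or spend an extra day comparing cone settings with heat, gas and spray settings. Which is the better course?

Most analysts would ramp the cone voltage and accept a plateau as evidence of intact ions. Yet a plateau can conceal in-source fragmentation, which makes large, sialylated glycoforms read as smaller ones. For the Lys-C IgG1 Fc glycopeptide on a Xevo TQ-S, this loss is essentially unaffected by routine cone and offset tuning, but declines with lower desolvation temperature, gas flow and, less markedly, capillary voltage. For lactoferrin on another instrument this is a risk to check, so the second course is better.

Inject one digest in triplicate under each of three conditions: the defaults, lower cone voltage and offset alone, and lower temperature, gas flow and capillary voltage alone. At a sialylated parent's retention time, calculate F = D/(D + P), where P is its area and D is the area of the form missing one sialic acid. The native smaller form must elute separately. Look for other losses at that time as well.

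Tune whichever group lowers F, or both if both help, and fix the method where losses are negligible and parent signal remains good.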